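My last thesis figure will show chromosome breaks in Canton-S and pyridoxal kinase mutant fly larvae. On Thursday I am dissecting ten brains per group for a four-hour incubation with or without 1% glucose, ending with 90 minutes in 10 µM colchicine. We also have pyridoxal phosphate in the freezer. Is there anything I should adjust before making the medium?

Put 1.7 mM tyrosine (0.31 mg/mL) in every group for all four hours, dissolving it first in warm saline. Otherwise, about 40% of mitotic cells in your glucose-treated mutants will keep their spindles despite colchicine, while the other groups arrest properly. Tyrosine roughly halves that fraction. It seems to leave breakage unchanged, but the evidence is sparse, so score an extra dish of glucose-treated mutants without it. Save your pyridoxal phosphate for a rescue control, because although it improves arrest, it also suppresses the breaks your figure should show.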